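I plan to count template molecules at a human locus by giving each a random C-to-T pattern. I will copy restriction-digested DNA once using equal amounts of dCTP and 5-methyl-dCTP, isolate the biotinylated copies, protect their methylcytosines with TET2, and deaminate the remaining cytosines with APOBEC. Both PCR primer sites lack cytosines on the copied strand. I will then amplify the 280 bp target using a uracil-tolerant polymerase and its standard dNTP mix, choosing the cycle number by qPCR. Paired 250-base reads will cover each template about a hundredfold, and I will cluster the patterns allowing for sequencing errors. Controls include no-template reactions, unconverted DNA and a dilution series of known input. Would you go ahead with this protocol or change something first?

What I will report is a count of clusters. For that to equal the number of templates, each template must give one copy, each copy must acquire a distinct pattern, and its descendants must remain recognisable through PCR and sequencing.

Could two molecules share a pattern? A 280 bp human target of ordinary composition has around fifty cytosines on one strand. With each independently kept or converted, the possibilities vastly exceed any plausible input, and two patterns would typically differ at about twenty-five positions. Even a marked polymerase preference for one form of dCTP would leave ample diversity.

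Could imperfect chemistry split one molecule into several? TET2 may miss some methylcytosines and APOBEC may miss some cytosines, but both act before amplification. Their failures alter which pattern a molecule receives without giving it a second one. The copying happens once, and isolating the biotinylated strands selects those copies. During PCR, uracil templates adenine and the protected bases template guanine, so ordinary dNTPs are exactly what is needed to preserve the pattern.

Could some patterns amplify much better than others? The primer sites contain no cytosines to convert, so priming is independent of the pattern. Differences in internal composition may vary the family sizes, but I am counting families, and hundredfold coverage leaves room for that. The paired reads span the whole target with a large overlap, and a few errors will not bridge the distance between unrelated patterns.

PCR chimeras are the likeliest source of false patterns. However, they arise mostly in late cycles, which choosing the cycle number by qPCR limits, and they should generally appear as small families beside much larger real ones. Losses during copying and capture would lower the count, but the known-input dilution series measures that recovery and would expose a departure from proportionality. The no-template and unconverted samples cover contamination and background changes.

I am fairly confident that each likely failure is either harmless to the count or already controlled. I would go ahead with the protocol as written.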